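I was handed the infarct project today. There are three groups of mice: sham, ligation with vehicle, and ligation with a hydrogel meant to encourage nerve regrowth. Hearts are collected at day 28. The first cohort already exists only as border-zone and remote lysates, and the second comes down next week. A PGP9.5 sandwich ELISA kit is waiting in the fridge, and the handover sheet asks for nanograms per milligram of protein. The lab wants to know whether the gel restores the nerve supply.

Before opening the kit, I need to ask which cells put the antigen in the well. PGP9.5 is UCHL1, and cardiomyocytes account for something like three quarters of it in uninjured mouse myocardium. After infarction they make more, especially at the border but remotely too, so remote tissue is no safe reference. An ELISA pools these sources just as a blot does.

My reading would be R = fN + (1 − f)M, with f the baseline nerve share and N and M the nerve and non-nerve fold changes. Suppose f is 0.2, nerves halve and muscle expression doubles. I would get 1.7 and call it regrowth. Dividing by total protein fixes nothing.

The urgent job is therefore to keep next week's hearts out of the homogenizer.

1. I will reserve a slice through the infarct for sections, with an equivalent slice from each sham.
2. I will stain PGP9.5 together with troponin T for muscle and tyrosine hydroxylase for sympathetic axons.
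3. I will image border and remote zones separately, matching depth and orientation.
4. I will set thresholds against myocyte staining in all three groups and accept only fiber-shaped profiles outside myocytes. Whole-field brightness would bring the muscle signal straight back.
5. For each zone, I will divide fiber area by myocardial area, average within each heart, and divide by the sham mean. Then I can compare gel with vehicle.
6. I will record myocyte size, since hypertrophy alone lowers density.
7. I will inspect the masks for bright border myocytes and see whether tyrosine hydroxylase agrees.

For the old lysates, I can blot tyrosine hydroxylase against total protein and call it sympathetic marker abundance, as expression per fiber may shift. Any ELISA values go down as total myocardial UCHL1.

The evidence for the exact muscle share is slim, and the remainder may not all be nerve. I would need denervated or cell-specific knockout hearts to pin it down.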